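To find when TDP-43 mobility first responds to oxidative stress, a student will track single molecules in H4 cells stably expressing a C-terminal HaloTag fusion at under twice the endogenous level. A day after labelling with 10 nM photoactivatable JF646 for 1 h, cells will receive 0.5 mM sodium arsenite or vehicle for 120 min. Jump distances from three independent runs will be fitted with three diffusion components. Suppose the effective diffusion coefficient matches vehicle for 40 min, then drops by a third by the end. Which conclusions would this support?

The comparison follows the same fusion protein over the same period with and without arsenite, so time on the microscope, dye behaviour and modest overexpression are largely shared between groups. Covalent labelling a day earlier leaves ample time for free dye to clear, and sparse photoactivation supplies fresh molecules throughout the run.

One concern is that HaloTag adds about 33 kDa beside the C-terminal low-complexity domain, which drives TDP-43 self-association. This could shift baseline mobility or the propensity to condense. However, a constant tag effect is also present with vehicle. To create the result, the tag would have to confer a stress response that native TDP-43 lacks, which is unlikely because untagged TDP-43 is known to become less soluble and form assemblies under arsenite. An N-terminal fusion could refine the magnitude and timing, but the basic conclusion does not depend on it.

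Another consideration is that the effective coefficient averages over several populations. A fall by a third could reflect slower movement within a state or more molecules occupying slow states. This limits the mechanistic interpretation without undermining the slowing, and the fitted fractions and coefficients will help distinguish the two.

The data would support the conclusion that 0.5 mM arsenite reduces the average mobility of tagged TDP-43 in H4 cells, with no detectable change for the first 40 minutes and a decline of about a third by 120 minutes. Detectable onset lies after 40 minutes, around the first time window that separates from vehicle. Increased binding or assembly is a reasonable explanation, although tracking alone does not establish aggregation or stress granule entry.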